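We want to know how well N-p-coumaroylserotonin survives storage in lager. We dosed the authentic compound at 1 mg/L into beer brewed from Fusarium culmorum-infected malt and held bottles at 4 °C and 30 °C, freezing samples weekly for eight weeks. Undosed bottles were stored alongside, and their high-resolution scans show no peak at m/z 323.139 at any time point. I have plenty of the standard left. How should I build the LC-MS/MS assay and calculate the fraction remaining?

Your undosed bottles have no peak at m/z 323.139, so the compound you are following is the one you weighed in. The remaining standard is therefore the right material for both tuning and calibration.

Trouble arises when a naturally occurring feature is named from its formula and a broadly similar spectrum. Beer from infected malt can contain a C19H18N2O3 compound that yields cinnamoyl at 131.050 instead of coumaroyl at 147.044, because its extra oxygen lies on the amine half. An assay tuned on coumaroylserotonin could miss that compound. Your analyte has a known identity and a clear background, so proceed in the ordinary way.

1. Infuse the standard in positive mode and adjust the source for the precursor at 323.1.
2. Optimize collision energies for 323.1 → 147.04 as the quantifier and 323.1 → 119.05 as the qualifier.
3. Inject the standard on your reversed-phase gradient, and record its retention time and ion ratio.
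4. Prepare fresh calibrants in degassed, undosed lager, covering roughly 0.01 to 1.5 mg/L. Process them exactly as you will the samples.
5. Check recovery, repeatability and freeze-thaw stability at a low and a high concentration. Inject a blank after the highest calibrant to check carryover.
6. Thaw, degas and prepare all samples alike, protecting them from light. Inject them in random order, with regular quality controls to reveal drift.
7. Accept peaks whose retention and ion ratio match the calibrants, and read their concentrations from the curve.
8. Calculate percent remaining as 100 × concentration at that week ÷ starting concentration. Use a measured day-zero value if you have one, and otherwise state that you used the nominal dose.

Plot percent remaining against time for each temperature, showing the spread between any replicate bottles. You can report these results under the name N-p-coumaroylserotonin.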